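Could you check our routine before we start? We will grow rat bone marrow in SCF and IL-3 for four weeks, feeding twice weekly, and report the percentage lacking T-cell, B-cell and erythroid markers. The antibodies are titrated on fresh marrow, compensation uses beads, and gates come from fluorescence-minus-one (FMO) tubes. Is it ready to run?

Look at what your gating tube leaves out. It removes the reagents altogether, although you only want to know about their specificity. With that design, anything a comparable reagent would have done is attributed to the one you chose. Fly physiologists meet this when the driver used to switch on a muscle transgene alters synaptic responses by itself, and comparison with wild type wrongly implicates the transgene.

In mouse marrow under these cytokines, mast cells take over and bind antibodies nonspecifically. They form a broad, dim population that an FMO miscalls as lineage-positive. I suspect your rat cultures will do likewise, making your negative percentage too low, but that needs checking.

Add a tube containing the whole panel, with each lineage antibody exchanged for a control of the same isotype, fluorochrome and concentration. Run it with and without heparin, and include a rat mast cell marker. If I'm right, the dim events should be mainly mast cells and should decline with heparin. In that case, treat samples and controls with the lowest effective dose that spares true positives, and gate above the isotype's dim population. If isotype and FMO agree without heparin, your routine can stand.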